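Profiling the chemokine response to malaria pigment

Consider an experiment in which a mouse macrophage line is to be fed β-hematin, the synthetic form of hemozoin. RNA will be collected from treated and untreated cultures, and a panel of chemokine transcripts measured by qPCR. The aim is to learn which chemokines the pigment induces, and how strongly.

Untreated controls cannot reveal how much induction is peculiar to the batch. Nanocrystals formed by hasty precipitation induce more chemokine mRNA per microgram than parasite-sized synthetic crystals, in one mouse macrophage line at any rate. They need not overstate natural pigment, which can elicit more nitric oxide than acid precipitates of unrecorded size.

Therefore, acidify slowly with stirring, confirm 0.8–1.0 µm crystals by electron microscopy, and profile natural pigment at the same heme dose. Retain β-hematin for transcripts that agree. Where they diverge, state the difference and rely on natural pigment.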